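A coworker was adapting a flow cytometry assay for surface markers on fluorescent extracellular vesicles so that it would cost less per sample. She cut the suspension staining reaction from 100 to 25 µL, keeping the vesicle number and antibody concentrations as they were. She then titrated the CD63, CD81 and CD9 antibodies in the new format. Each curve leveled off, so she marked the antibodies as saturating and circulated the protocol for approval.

I would hold off on approval. A plateau at one volume shows only that adding antibody stops helping at that volume. CD63 can plateau in a small reaction at roughly a fourth of the percentage a larger one would give, even though CD81 and CD9 transfer without loss. The reason is unsettled, and experience covers few antibodies and vesicle sources, so each marker needs testing.

She should run 25 and 100 µL side by side, with inputs from 2.5 × 10^6 to 10^7 vesicles and antibody from 2.5 to 20 µg/mL. Every concentration needs its own isotype gate. She should compare percentages positive, since fluorescence intensity can conceal the difference, and accept the least expensive condition that cannot be improved by more volume, fewer vesicles or more antibody.

She may still get her saving. Scaling everything together, from 10^7 vesicles in 100 µL to 2.5 × 10^6 in 25 µL, preserves both vesicle concentration and antibody per vesicle. She can adopt that version once it agrees with the full-size reaction.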